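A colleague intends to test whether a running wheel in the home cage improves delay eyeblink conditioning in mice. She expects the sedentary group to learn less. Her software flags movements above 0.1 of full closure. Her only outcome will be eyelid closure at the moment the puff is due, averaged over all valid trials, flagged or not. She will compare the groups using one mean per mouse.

Go ahead with the comparison as planned. Unequal learning calls for extra care when latencies are taken from movements that pass a low threshold. On anecdotal evidence, some of those movements are random, and they might give weaker learners the appearance of faulty timing.

Here every valid trial contributes a closure value at a fixed moment. The flags select nothing, and no latency is estimated. There is therefore no reason to adjust for amplitude or count false detections. She should compare the per-mouse means and report the difference with its confidence interval.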